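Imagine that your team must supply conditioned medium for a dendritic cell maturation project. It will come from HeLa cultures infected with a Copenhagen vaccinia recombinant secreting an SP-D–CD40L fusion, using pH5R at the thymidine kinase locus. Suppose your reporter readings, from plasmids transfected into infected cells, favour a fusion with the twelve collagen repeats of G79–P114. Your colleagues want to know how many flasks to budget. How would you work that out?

You first need the right virus, and those readings will mislead you. That collagen design wins as a plasmid, yet as a recombinant it yields less protein and much less activity than a collagen-free design with a linker. So make both viruses. Infect equally seeded cultures at a multiplicity of 0.1, and compare the medium at 48 hours by activity assay and immunoblot. Pick the recombinant that delivers more activity, then divide the project's total requirement by its measured output per flask. Budget from that number.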